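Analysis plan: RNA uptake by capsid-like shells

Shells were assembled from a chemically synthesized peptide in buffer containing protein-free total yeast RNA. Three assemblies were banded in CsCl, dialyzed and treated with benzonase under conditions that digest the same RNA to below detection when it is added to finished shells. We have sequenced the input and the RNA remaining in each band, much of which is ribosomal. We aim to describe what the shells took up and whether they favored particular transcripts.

Nuclease-resistant RNA in a band can mislead when particles are purified from cells, because cellular complexes may travel with them and protect RNA of their own. Such work needs the corresponding fraction from capsid-free cells. Here the ingredients were synthetic peptide and protein-free RNA, so no ribosomes or other cellular complexes entered the tubes. The digestion also clears external RNA. We will therefore count the surviving RNA, including rRNA, as cargo and use the ordinary comparison with input.

Reads will be mapped to the yeast transcriptome, and we will report each RNA class as a share of the library, together with RNA mass per unit of peptide. Preference will be estimated as a transcript's counts per million in shells divided by its counts per million in the input. We will test differences in edgeR, treating assemblies as replicates and applying Benjamini–Hochberg correction.

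Ratios will also be plotted against transcript length. Ribosomal RNA recovered at its input share will be described as packaged in proportion to its availability.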